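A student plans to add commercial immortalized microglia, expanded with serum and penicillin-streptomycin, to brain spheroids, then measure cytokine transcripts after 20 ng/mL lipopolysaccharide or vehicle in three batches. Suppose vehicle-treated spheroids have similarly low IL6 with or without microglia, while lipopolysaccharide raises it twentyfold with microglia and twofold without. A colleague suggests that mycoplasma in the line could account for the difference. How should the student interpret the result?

Mycoplasma can survive penicillin-streptomycin, and its lipoproteins stimulate TLR2, so the suggestion deserves a moment's thought. However, contamination would be present in both vehicle-treated and lipopolysaccharide-treated microglial spheroids. If it were driving IL6, adding microglia should raise the vehicle level, and it does not. Silent contamination could adjust the size of the response, but is an unlikely source of a tenfold difference that appears only with lipopolysaccharide. Microglia express TLR4 and are the brain's main responders to this stimulus, which readily explains the pattern.

The student should conclude that adding the microglia gives the spheroids a much stronger IL6 response to lipopolysaccharide, about ten times the induction seen without them.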